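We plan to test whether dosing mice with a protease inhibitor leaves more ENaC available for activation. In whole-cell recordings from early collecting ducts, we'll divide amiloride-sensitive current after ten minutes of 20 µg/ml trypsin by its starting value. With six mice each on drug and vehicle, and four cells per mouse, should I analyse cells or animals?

Either analysis would rest on one delayed reading, and differences can erode during a delay. Silenced yeast DNA, for instance, blocks an induced polymerase well at first but later leaks, possibly through brief openings, so late samples understate protection.

Your trypsin response usually peaks within 3–5 minutes and then wanes, probably from channel degradation, while this segment's current also drifts upward untreated. Ten-minute ratios could make an effective drug look weak.

Use animals as the unit, but change what you collect. Run two-minute cycles of 4 µM amiloride throughout, and divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Add mock-exchanged cells in both dosing groups. Subtract the matching mock mean from each trypsin-treated ratio, then average by mouse, carrying the mock means' uncertainty into the comparison.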